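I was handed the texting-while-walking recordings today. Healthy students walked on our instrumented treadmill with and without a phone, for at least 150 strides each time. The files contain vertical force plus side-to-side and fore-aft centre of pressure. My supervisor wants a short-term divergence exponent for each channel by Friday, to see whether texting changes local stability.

I need each slope to describe the initial climb. That should last about 0.5–0.75 stride for force, 1.5–2 sideways, and longer fore-aft, despite that channel repeating every step. A shared window would sample different stages, and period won't guide me.

Since those timings are rough, I'll plot each log divergence curve out to its plateau. I'll measure its height from starting value to maximum and fit between its first arrivals at 10% and 90% of that height. Then I'll inspect the lines, rejecting this rule wherever a slow tail dominates.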